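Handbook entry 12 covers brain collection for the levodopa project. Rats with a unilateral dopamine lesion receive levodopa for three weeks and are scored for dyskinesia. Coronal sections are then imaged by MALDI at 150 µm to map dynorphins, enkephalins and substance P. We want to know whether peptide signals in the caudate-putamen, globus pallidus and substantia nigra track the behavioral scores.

The customary routine is quick dissection and snap-freezing, but this leaves peptidases functional. Enkephalins can almost disappear from the caudate-putamen while persisting in the pallidum. We therefore heat first, which raises many intact peptide signals roughly two- to sixfold.

1. Preheat the conductive stabilizer to 95 °C before decapitation, because degradation starts immediately.
2. Put the whole, unfrozen brain in the holder and evacuate it to ensure thermal contact.
3. Begin heating at a fixed delay of no more than 60 seconds after decapitation, so that animals are comparable. Use the structure-preserving fresh-tissue program to limit compression.
4. Run the entire cycle, since enzymes in the core must also be permanently inactivated.
5. Only now freeze the brain, and keep it at −80 °C. Accept slight flattening, drying and small voids, which are tolerable at our pixel size.
6. Normalize to the root mean square, which is adequate for peptides.

The size of the benefit is uncertain, so first compare heated and snap-frozen spare brains. Regional dynorphin A(2–8)/dynorphin A(1–8) ratios should fall with heating, through both less fragment and more parent.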